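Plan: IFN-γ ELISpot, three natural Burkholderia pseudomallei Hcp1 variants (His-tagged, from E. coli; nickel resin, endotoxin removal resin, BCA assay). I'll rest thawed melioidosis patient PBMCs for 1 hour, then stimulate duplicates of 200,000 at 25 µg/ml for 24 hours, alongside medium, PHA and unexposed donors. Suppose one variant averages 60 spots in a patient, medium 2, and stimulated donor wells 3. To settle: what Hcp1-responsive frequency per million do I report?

I'll do the arithmetic first: 60 spots minus 2 in medium leaves 58 per 200,000 cells, and multiplying by five gives 290 per million. If that turned out to be misleading despite good controls, where would the error have entered?

My first suspect would be endotoxin from E. coli. Removal resin needn't clear everything, and at 25 µg/ml protein, residual LPS could prompt monocytes to release cytokines that draw IFN-γ from NK cells. Medium and PHA wouldn't reveal that. But unexposed donors receive the same preparation and give only 3 spots, so it has little general stimulatory activity. What those donors can't exclude is a patient whose cells are unusually responsive to contaminants. To explain the result, that would have to produce about twenty times the donor count from a preparation that is already endotoxin-depleted and nearly silent in other people. Recall of Hcp1 in someone with melioidosis is much more likely.

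My other suspect would be thawing followed by a short rest. PHA is strong enough to look fine even when the processing and presentation of whole protein are somewhat impaired, so I could be undercounting. Still, 58 net spots suggest that presentation is working, and 24 hours allows time for it. Nothing here indicates a large loss or justifies a correction factor. It is the usual limit of measuring a functional response in thawed cells.

I'd report 290 IFN-γ spot-forming cells per million PBMCs for that variant in that patient, after subtracting the patient's own medium background. I'd show the donor result separately as the specificity control, 15 per million before their own background subtraction, and keep the denominator as PBMCs, since the assay doesn't identify which cells made the spots.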